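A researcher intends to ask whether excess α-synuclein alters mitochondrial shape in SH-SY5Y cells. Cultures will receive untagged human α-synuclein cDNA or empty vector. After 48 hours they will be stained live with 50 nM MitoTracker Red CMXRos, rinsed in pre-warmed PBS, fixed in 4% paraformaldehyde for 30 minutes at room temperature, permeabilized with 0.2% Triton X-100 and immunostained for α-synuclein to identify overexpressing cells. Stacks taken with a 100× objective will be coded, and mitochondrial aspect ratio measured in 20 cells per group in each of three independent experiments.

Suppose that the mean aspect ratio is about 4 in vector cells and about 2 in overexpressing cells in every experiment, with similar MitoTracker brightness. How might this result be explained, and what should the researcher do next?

We have a reproducible change from elongated mitochondria to short ones, so let's ask whether preparation could create it. A PBS rinse and room-temperature paraformaldehyde can cause some beading or shortening before structures are immobilized. But both groups get that treatment, and an aspect ratio of 4 tells us that tubules survive it in the controls. Fixation would have to halve the ratio selectively in overexpressing cells. That is possible, but much less likely than a difference already present in life.

Could the dye make continuous tubules look broken? CMXRos uptake depends on membrane potential, so dim stretches could disappear during thresholding. Similar brightness argues against that and against gross depolarization, although it doesn't establish normal respiration.

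We should also notice that we select successfully transfected cells in only one group. The empty vector controls for reagent and DNA exposure, however, and ordinary protein expression alone is unlikely to cause such a large change. Meanwhile, α-synuclein binds curved, cardiolipin-containing membranes, giving us a plausible direct mechanism.

Our best reading is that excess α-synuclein really does shift mitochondria towards a shorter, fragmented form, through reduced fusion, increased fission or both. Next we should separate those possibilities by measuring fusion and fission in living cells, using time-lapse imaging and the spread of photoactivated matrix GFP. A co-transfection marker in both groups would match the selection, and live imaging would also confirm the shape difference. We can then test whether shortening persists when Drp1 is inhibited, and whether a membrane-binding-impaired α-synuclein loses the effect.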